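An RNA imager would expect a beacon that neither cuts its target nor blocks translation to be harmless. From my reading, higher doses can increase both the engineered transcript and its protein in some cell lines, probably because the bound RNA lasts longer.

Bafilomycin surprises me similarly. It stops cells digesting their own components so that turnover can be measured, but it also boosts an initiating signal in well-fed cells, probably by oxidation. In each case, taking the measurement moves the baseline.

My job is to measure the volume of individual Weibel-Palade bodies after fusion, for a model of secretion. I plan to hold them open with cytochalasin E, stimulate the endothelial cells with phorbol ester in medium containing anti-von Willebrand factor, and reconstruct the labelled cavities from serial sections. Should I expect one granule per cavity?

I too would be exposing an active structure to its detector, which can reshape it before I look. My antibody corresponds to the beacon, and it keeps cargo from leaving. If granules then join, I'll overestimate single-granule volume.

The reading can't give me the size of this, or tell me that it takes two reagents. Those are facts about these cells. Cytochalasin alone keeps granules open for over five minutes with neighbouring sites still separate. With antibody too, I should expect about half of events to be cumulative instead of a tenth, probably because held cargo stalls clathrin-mediated retrieval.

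I'll keep the cytochalasin and move the antibody to after fixation, with 10 nm gold and no permeabilisation. I'll run drug and vehicle with and without antibody once to check the contact fractions, and take volumes only from isolated granules stimulated without it.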